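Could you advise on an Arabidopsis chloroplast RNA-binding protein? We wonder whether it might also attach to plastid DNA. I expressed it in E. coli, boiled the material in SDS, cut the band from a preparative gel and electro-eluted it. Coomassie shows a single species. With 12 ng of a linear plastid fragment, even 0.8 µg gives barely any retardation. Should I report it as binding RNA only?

Not yet. Bacterial RNA can survive that entire purification, unseen by Coomassie, and mask DNA binding. Digest one aliquot with RNases A and T1 for 30 minutes at 37°C, mock-incubate another, and titrate both against your fragment. Include DNA with RNase alone, since RNase A can bind DNA, and both aliquots without probe. Before believing a poor shift, verify that the digested protein remains soluble and is RNA-free by stained gel and A260/280 (about 0.5–0.7 after removing fragments). If RNA persists or protein precipitates, try anion exchange or on-column urea washes with refolding.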